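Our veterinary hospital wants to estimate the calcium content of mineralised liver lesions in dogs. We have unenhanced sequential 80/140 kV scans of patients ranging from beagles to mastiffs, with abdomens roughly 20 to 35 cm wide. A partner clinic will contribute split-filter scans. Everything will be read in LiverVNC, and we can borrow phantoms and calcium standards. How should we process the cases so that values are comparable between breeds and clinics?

The usual shortcut is to replace iodine's ratio with a single calcium ratio and keep the defaults, but that can create false differences between both breeds and clinics. LiverVNC goes on adjusting your number for body size as though it described iodine in a head. Calcium needs a smaller adjustment than it receives.

You cannot predict the error by assuming that bigger dogs have lower ratios. That may hold for your partner's split filter while your sequential ratios go up. Reported concentration is roughly the true value multiplied by (true ratio − 1)/(adjusted ratio − 1). Your beagles may therefore be nearly right, while your mastiffs read around 20% low and retain mineral on virtual non-contrast images. For a mastiff at the other clinic, the denominator can get close to zero or turn negative, and lesions can hit the maximum or minimum HU.

Have each clinic do the following.

First, scan several calcium concentrations and a blank in beagle-sized and mastiff-sized phantoms, using the clinical protocol. Add an intermediate size if many patients fall between them.

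Second, fit a line with high-energy HU on the horizontal axis and low-energy HU on the vertical axis at each size. Compare the slopes to learn which way that scanner trends, and enter the one matching each dog.

Third, **switch the iodine beam-hardening correction off**. Otherwise your carefully matched slope gets a second size adjustment. Size matching remains essential afterwards, especially for split-filter data.

Fourth, pick basis materials that represent the background, such as fat and resin for resin standards.

Fifth, use those settings to calibrate enhancement against known concentration at every size.

Finally, compare the standards with the blank on the virtual non-contrast images. An upward drift with concentration means the ratio is too large, and a downward drift means it is too small.

Do run that check, because this behaviour is known from phantoms on just one system, and yours may differ.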